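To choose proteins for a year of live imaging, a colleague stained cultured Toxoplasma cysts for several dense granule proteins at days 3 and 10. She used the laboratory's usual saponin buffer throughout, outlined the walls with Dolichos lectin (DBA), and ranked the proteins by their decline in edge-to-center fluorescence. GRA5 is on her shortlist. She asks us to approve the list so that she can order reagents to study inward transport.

These ratios arise from whatever protein survives staining and can be reached by antibody. Mature cysts can lose peripheral GRA5 in continuous saponin, even at 0.01%, whereas young cysts mostly retain it. GRA7 tolerates that treatment better. Her list may therefore rank detergent sensitivity, and the order should wait.

She should fix fresh coverslips at both ages in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine. For each protein, one receives 0.01% saponin for just 10 minutes, followed by entirely detergent-free washing, blocking, and staining. Because this leaves day-3 walls unstained by DBA, a companion receives 0.01% saponin during a 30-minute block and throughout staining. A third receives 0.2% Triton X-100 likewise, as an extraction control.

She should locate cysts by transmitted light, confirm them with a bradyzoite marker, and rerank candidates by the decline in the fraction of pulsed cysts with peripheral signal. Any decline seen only with continuous detergent is a poor basis for a transport project. Interior puncta cannot rescue the case, since they may be displaced or newly accessible protein.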